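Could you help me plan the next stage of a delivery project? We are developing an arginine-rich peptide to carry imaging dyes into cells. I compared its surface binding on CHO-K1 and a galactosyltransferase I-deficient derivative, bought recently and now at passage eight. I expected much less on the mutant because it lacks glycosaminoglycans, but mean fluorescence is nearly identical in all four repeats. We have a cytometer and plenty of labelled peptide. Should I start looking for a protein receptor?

First establish that your mutant culture lacks heparan sulfate (HS) today. A newly purchased stock can harbour HS-producing cells that become the majority in a few weeks. The frequency and cause are uncertain, but one stain will tell you whether you are affected.

With a fraction f of parent-like cells, you measure only (1 − f) of the real difference in mean binding. A half-positive culture halves it, and a mostly positive one nearly erases it. Four repeats from that culture would all mislead you alike.

Start by harvesting both lines at the passage you use for binding. Allow about an hour in medium after trypsin, then stain with 10E4 against HS, including a viability dye and a secondary-only tube. Inspect the live-cell histograms and take the positive share of the mutant as f. Everything else depends on this result.

If the mutant is entirely negative and the parent positive, exclude assay background and accept HS independence under these conditions.

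If it is mixed, dilute it to 0.5–1 cell per well and check under the microscope for single colonies. Stain roughly twenty clones, choose one negative and one positive, and freeze them promptly. Restain whenever you use them.

Next, bind the peptide to both clones on ice and run them on the cytometer. Estimate glycosaminoglycan-dependent binding as (positive clone's median − its unstained median) − (negative clone's median − its unstained median).

Finally, add soluble heparin or HS with the peptide, beginning at 0.03–3 µg per 100,000 cells, and run hyaluronan in parallel. Inhibition by only the sulfated competitor supports recognition of sulfated chains. A weak binder may show no clear inhibition despite preferring HS-positive cells.

Expect your cationic peptide to bind the negative clone somewhat. Describe that portion as HS-independent, because other glycosaminoglycans, sialylated glycans or sulfated lipids could account for it.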